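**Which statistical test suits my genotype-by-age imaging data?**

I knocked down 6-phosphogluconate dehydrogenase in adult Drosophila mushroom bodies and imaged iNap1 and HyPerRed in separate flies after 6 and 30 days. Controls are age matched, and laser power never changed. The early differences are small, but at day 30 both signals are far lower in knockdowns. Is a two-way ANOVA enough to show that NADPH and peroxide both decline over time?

Redox sensors can lose their fluorescence when antioxidant metabolism stays impaired for weeks, more than they do through age alone. An ANOVA would present that loss as a biological interaction. Your pattern is a warning, because oxidative stress should push iNap1 (405 nm excitation) down and HyPerRed up.

Repeat with intermediate ages, adding flies without sensors to establish the floor. For each genotype and age, permeabilize some brains and see whether the signal moves. Reasonable first attempts are 100 µM cumene hydroperoxide then 40 µM NADPH for iNap1, and 600 µM peroxide then 10 mM pyruvate for HyPerRed. Rule out a pH shift as well. Run statistics only on ages where all groups are detectable and responsive, and state how many brains per genotype were unmeasurable.

For day 30, use fixed brains and quantify 4-hydroxynonenal relative to N-cadherin in the mushroom body. That measures lipid damage, which may or may not be elevated. Don't treat the darkness as proof of stress either, since the evidence is slim and its cause unproven.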